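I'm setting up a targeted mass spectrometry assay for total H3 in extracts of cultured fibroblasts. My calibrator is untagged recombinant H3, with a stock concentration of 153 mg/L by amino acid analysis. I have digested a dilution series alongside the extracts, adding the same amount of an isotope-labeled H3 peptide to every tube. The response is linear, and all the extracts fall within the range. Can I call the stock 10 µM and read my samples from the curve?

A calibration curve is only as accurate as the amount of target protein assigned to its standard. For H3, that assignment goes wrong when arginine-rich calf thymus histone, type VIII-S, is weighed out as though it were one protein. H4 and H2 variants are expected to make up most of that powder, so the H3 assigned to it is too high by the reciprocal of its true H3 mass fraction.

Your standard is recombinant H3 with a measured concentration, so there is no histone mixture to account for. The stock is 153 ÷ 15.3 = 10 µM, as you thought.

Go ahead and assign each calibrator its concentration from the dilution factor. Fit the ratio of unlabeled to labeled peak area against concentration, and check that the calibrators calculate back to their assigned values. Read each extract from the fitted line, then multiply by any dilution made during preparation. Report the values as H3, naming the monitored peptide and the source and lot of the standard.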